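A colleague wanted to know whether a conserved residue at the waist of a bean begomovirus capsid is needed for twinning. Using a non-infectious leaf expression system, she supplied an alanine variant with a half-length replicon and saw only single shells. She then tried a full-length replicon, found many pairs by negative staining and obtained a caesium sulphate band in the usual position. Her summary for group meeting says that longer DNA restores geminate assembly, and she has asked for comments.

The claim of rescue is premature, because nobody has examined how the paired shells meet. Full-length DNA also gives doubles, two distinct isometric shells that are probably tethered by shared DNA. A protein unable to form any geminates can make these in abundance. The band supports encapsidation only, since buoyant density mainly reflects the protein-to-DNA ratio. She should write "paired particles" until she has done the following.

1. She should run wild type beside the variant at both DNA lengths, with replicons that express no coat protein. Virions from a natural infection are an unsuitable control, because separately expressed wild-type protein also gives doubles and singles.

2. She should handle all preparations identically, as doubles appear to split readily.

3. Most importantly, she should classify junctions blind, with criteria set on wild-type images. A geminate (G) has a straight dividing line across its entire width. A double (D) has two rounded outlines without that line. Singles (I) and ambiguous particles need their own tallies.

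4. She should report G/(G + D + I) and G/(G + D). If none of n particles is geminate, the approximate 95% upper limit is 3/n, so bringing that limit down to 1% takes about 300 particles.

5. Where junctions are unclear, she should compare two-dimensional class averages with a known geminate structure. Pairs tend to lie flat in stain, so three-dimensional confirmation may require cryo-EM.

6. She should revisit the half-length result. Wild type should give somewhat fewer geminates than singles. If her control makes geminates, the variant's failure to do so suggests a defect.

If the variant gives only doubles and singles while wild type gives geminates, it forms shells but has a disrupted interface. True geminates at the control frequency would show that the change is tolerated with full-length DNA. The scheme is unvalidated and rests on limited qualitative imaging, so a second blind scorer would be a useful check.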